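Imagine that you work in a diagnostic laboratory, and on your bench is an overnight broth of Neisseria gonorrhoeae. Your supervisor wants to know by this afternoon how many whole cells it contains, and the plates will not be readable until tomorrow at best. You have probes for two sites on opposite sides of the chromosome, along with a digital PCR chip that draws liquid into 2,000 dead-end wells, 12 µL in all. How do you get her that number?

Most of you would stir the sample into master mix. But that mix can break gonococci open, and their DNA then drifts into different wells. What was a cell now looks like debris. Could you just be quick? You would shorten the damage without knowing that you had prevented it.

So remember the order: cells, mix, oil. Dilute in fresh Graver-Wade medium and draw in 2.5 µL holding about 250 colony-forming units. Follow with 8 µL of reagents, including 5 µL of 2x master mix. Seal with oil at once, heat for 10 minutes at 95°C, and cycle. Now each cell bursts in its own compartment, and both signals appear there.

To count, divide the fraction of doubly negative wells by the product of the fractions negative for each target. The natural logarithm of that ratio is cells per well. Multiply by well number and dilution, and divide by the suspension volume those wells received.

The size of the benefit over very quick premixing is unsettled, so try both, and compare with your plates when they grow.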